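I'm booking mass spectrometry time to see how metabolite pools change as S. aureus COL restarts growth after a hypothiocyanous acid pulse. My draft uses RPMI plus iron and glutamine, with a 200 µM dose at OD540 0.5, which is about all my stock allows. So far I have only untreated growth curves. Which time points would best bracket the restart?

Change to LB first, because in RPMI you will probably have no restart to sample. Although broth seems likelier to soak up the oxidant, COL is more sensitive there. Your dose should stop it for between one and two hours, whereas even 250 µM hardly affects growth in supplemented RPMI. The evidence is narrow, so try one fresh batch in both media, with buffer controls, and track OD for four hours. Then place your samples before dosing, midway through the observed stall, at its end, and once the normal rate returns.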